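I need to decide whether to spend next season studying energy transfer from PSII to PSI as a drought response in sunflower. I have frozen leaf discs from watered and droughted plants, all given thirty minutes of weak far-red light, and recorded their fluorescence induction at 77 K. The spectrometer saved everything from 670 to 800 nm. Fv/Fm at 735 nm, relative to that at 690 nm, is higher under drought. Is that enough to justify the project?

Far-red fluorescence from a frozen leaf includes a slowly declining PSII tail that persists after the PSI band fades. This light mimics spillover, so your ratio could rise simply because drought weakened PSI emission. Separate the two before committing a season.

For each treatment, plot R = Fv/Fm from 730 to 780 nm and take its minimum, probably near 750 nm, as your PSI channel. Going further out increases contamination again. Then use the Fm spectrum to fit, by least squares,

R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI, with γ(λ) = (a + bλ)/Fm(λ).

The unknowns are a, b and RI, the Fv/Fm of pure PSI emission, and γ is the PSII share. The fit should reproduce the trough, with RI below every R and γ between zero and R/R690.

At the minimum, calculate the spillover fraction S = (R/R690 − γ)/(1 − γ). Omitting γ can add about 0.1. Because γ is inferred, also try a gently curved tail and report S for γ from 0 to 0.20. Proceed if the drought effect exceeds both this uncertainty and the variation between plants.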